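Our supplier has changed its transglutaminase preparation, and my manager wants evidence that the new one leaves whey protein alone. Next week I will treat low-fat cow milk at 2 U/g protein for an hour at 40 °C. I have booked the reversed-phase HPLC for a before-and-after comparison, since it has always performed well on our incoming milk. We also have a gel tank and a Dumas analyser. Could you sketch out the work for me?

Build the week around the gel tank. In cross-linked milk, whey peaks may stay the same size or enlarge despite real monomer loss, most likely because reaction products share their retention times. Good performance on incoming milk cannot rule that out.

Begin by treating portions with 0, 1, 2 and 3 U/g under identical incubation and inactivation conditions, and set aside some unheated milk.

Next, run everything beside milk protein standards by non-reducing SDS-PAGE on a 4–20% gradient. Progressive fading of the whey monomer bands means the new preparation modifies them, regardless of the HPLC result. Quantify it by calibrated densitometry.

For a bulk cross-check, adjust portions to pH 4.6, filter at 0.45 µm and measure filtrate nitrogen by Dumas. Subtract non-protein nitrogen, correct for dilution, multiply by 6.38, and divide by the heated control's value. Put these filtrates on a gel too, since soluble cross-linked material would count as protein.

Use your HPLC booking to follow casein conversion. Tell your manager that whey is spared only if the gel and nitrogen results both support it with enough precision.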